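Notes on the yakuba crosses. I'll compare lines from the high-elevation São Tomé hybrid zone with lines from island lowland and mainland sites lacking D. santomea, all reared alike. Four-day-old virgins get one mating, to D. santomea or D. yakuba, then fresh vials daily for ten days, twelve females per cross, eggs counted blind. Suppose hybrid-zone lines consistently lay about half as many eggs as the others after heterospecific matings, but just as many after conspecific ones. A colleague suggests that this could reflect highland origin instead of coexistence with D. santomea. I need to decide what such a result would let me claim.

My hybrid-zone lines differ from the others in both altitude and exposure to D. santomea, so the colleague has identified a real overlap. I need to ask what altitude would have to do to produce this particular pattern. Common rearing removes the direct effects of the collection environment. Inherited highland differences in body size, ovariole number or performance at laboratory temperature would remain, but these should also affect laying after conspecific matings, and that is unchanged.

Would a general difference necessarily cancel, though? Highland females might store sperm less well, for example, with the weakness showing only when the ejaculate is a poor match. That is possible, but it would have to halve output with one species while leaving no trace over ten days with the other. I have no particular reason to expect that from altitude, whereas selection against producing hybrids, whose sons are sterile, predicts exactly this specificity. The island lowland lines also exclude a simple island versus mainland difference. I therefore regard altitude as a much weaker explanation.

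I also wonder whether egg number tells me where the barrier acts. Since every female has mated, it arises during or after copulation, but fewer eggs could reflect poorer sperm transfer, faster sperm loss or weaker stimulation of laying. The daily counts and sperm counts in dissected females would help separate these, without changing the main finding.

I could claim that hybrid-zone D. yakuba females show stronger, genetically based postmating, prezygotic isolation from D. santomea, with no detectable cost to conspecific fecundity. That is reproductive character displacement, and reinforcement is its likeliest explanation. I would note that altitude and coexistence coincide in this one hybrid zone, and that I have inferred the selection without observing it. Highland lines from outside the range of D. santomea would strengthen the case, but I don't need them to make that claim.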